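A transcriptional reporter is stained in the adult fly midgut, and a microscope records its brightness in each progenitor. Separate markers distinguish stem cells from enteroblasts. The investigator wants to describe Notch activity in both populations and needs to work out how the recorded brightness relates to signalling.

Brightness equals background plus reporter product. Stem cells signal weakly, and Su(H)GBE-lacZ yields no detectable product in them, so subtracting background leaves noise. The reporter itself must therefore change. E(spl)mβ-lacZ generally yields a little product in stem cells and much more in enteroblasts, making both measurable. For each cell, calculate its mean intensity minus the median of matching reporter-free cells. A positive remainder could still arise independently of Notch, so confirm that adult-restricted Notch RNAi abolishes it in stem cells. Interpret the remainder qualitatively, because proportionality to activity is unproven.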